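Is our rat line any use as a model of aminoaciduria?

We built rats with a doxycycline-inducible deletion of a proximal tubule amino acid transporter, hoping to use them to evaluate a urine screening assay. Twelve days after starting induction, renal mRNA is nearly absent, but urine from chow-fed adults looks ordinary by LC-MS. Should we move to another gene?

Best answer: Keep the line for now. Kidney cortex can go on using previously made transporter for weeks without fresh message. Retest about five weeks after induction began, with a doxycycline booster around week four. Include knockouts and controls fed a high-protein diet for the final week, because a light amino acid load may expose very little.

That timing is borrowed from one mouse transporter, so first blot rat cortical membranes, apart from medulla, at two, four and five weeks. Judge the model once normalized cortical signal is about a tenth of control.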